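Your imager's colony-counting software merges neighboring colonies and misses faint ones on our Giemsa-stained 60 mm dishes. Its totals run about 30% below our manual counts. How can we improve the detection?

Start by improving image contrast, then adjust the threshold for faint colonies, and tune colony splitting last. The order matters because a more sensitive threshold enlarges outlines and creates more merges. First compare the detection overlay with hand-marked images of five or six dishes to see which error dominates. A shortfall that grows with density points to merging, while one that persists on sparse dishes points to faint staining or the size filter.

- Image clean, dry dishes with the lids off, using diffuse transmitted light and fixed exposure just below saturation. Use the green channel if available, since Giemsa absorbs strongly there, and aim for 10 to 20 µm per pixel.
- Correct uneven lighting with a blank dish and mask the rim. Set any background subtraction radius larger than your biggest colony so that it doesn't erase real signal.
- Increase sensitivity until pale colonies appear, using local thresholding if offered. Light smoothing helps diffuse colonies register as single objects.
- Set the minimum size by measuring the smallest colonies you accept by eye, commonly 50 cells. Relax the circularity filter, which can reject both irregular colonies and touching pairs.
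- Turn on watershed or the equivalent splitting option, starting with a minimum center spacing of about one typical colony radius. Back off if single colonies fragment.

If colonies look pale by eye too, restain with freshly diluted, filtered Giemsa for 20 to 30 minutes, or use 0.5% crystal violet. For future runs, aim for about 50 to 100 colonies per dish, or fix a day earlier, because fully fused colonies cannot be separated reliably.

Lock the settings and validate them on 15 to 20 new dishes spanning your densities and treatments, aiming for agreement within about 10% of manual counts. Avoid a flat 30% correction, since treatments that change colony size also change the error. If the gap persists, export TIFFs and try ilastik with Fiji, or correct the overlays by hand.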